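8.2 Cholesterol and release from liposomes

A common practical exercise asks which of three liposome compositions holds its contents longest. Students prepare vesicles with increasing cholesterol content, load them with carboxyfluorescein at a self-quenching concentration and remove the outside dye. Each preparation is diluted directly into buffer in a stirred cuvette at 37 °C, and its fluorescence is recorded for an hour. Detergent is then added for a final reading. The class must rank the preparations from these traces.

The usual approach ranks release curves directly, which can mislead when a synthetic membrane separates vesicles from the sampled fluid. Vesicles may adhere to that barrier differently according to composition. Here, dye is detected where it escapes, with no barrier to cross, so direct ranking is appropriate and there are no filter materials to compare.

Calculate percentage release as 100(F − F₀)/(Fmax − F₀), where F is current fluorescence, F₀ the initial reading and Fmax the dilution-corrected detergent reading. Average replicate traces and compare them at equal times. The lowest percentage identifies the most retentive composition.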